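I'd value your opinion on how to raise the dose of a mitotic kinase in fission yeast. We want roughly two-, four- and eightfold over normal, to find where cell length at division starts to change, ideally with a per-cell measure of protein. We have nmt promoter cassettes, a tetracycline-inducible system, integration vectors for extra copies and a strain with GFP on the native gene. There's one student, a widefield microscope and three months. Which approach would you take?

I'd integrate extra copies under the native promoter in two matched series, untagged in wild type for length and GFP-tagged in your GFP strain for per-cell protein. That preserves normal regulation. You need both because GFP may weaken the kinase without changing normal length or abundance, making you overestimate the threshold. The nmt promoters are noisy, hard to titrate and take roughly 16 hours to induce.

1. First confirm that the GFP strain divides at the untagged length, about 14 µm, which excludes only gross impairment, and is measurable above autofluorescence. If it fails, use untagged copies and quantitative blots with a kinase antibody.
2. Clone both versions with the native promoter and terminator, and build strains with two and four total copies at matching sites. Use vectors that avoid flanking repeats if possible, verify copy number by qPCR and check that expression matches by kinase blot or RT-qPCR.
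3. In parallel, integrate tetracycline-inducible versions of both to reach eightfold, since eight copies would be slow to build and possibly toxic. Titrate anhydrotetracycline, calibrate by GFP blot and check the match as above.
4. Grow at 25°C in filter-sterilized EMM, below OD600 0.5. Measure 200 septated cells per condition on three days, subtracting untagged background.
5. Plot each series' length against mean GFP intensity at the matching dose, since total fluorescence rises with size anyway. If abundance cycles, compare cells at the same stage. Trust the tagged cell-by-cell curve only if both series agree where untagged length first changes, since high doses can swamp a mild defect.

Budget six weeks for construction and four for imaging, leaving two spare. If cloning slips, the tetracycline pair alone may cover the range, provided the uninduced level is close to normal.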